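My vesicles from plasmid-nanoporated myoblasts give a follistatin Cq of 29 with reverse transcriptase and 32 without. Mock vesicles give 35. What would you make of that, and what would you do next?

You probably have real follistatin RNA at a modest level, plus some plasmid carryover. Assuming efficient PCR, the three-cycle gap means DNA contributes about an eighth of your signal. The mock is roughly 60-fold lower and could be endogenous transcript or background, which a no-template control and product check will help distinguish.

I'd first treat the extracted RNA with DNase for 30 minutes at 37°C, clean it up and rerun in triplicate, matching particle input. Aim for a no-RT gap of at least five cycles. If the RT-positive Cq stays near 29 to 30, the RNA is real. If both signals disappear, check recovery with an RNA spike before blaming DNA.

Next, find out whether it is inside vesicles. Compare untreated aliquots with RNase A alone and RNase A plus 1% Triton X-100. Pretreat with proteinase K, then inhibit it, to expose protein-bound RNA. Enclosed RNA should disappear only with detergent. If RNase alone removes it, purify by SEC and retest.

Then measure copies per particle against an RNA standard, and check for intact message using oligo(dT) priming with a 5′ amplicon. If loading is low, compare harvests at 4, 8, 12, 16 and 24 hours, replacing the medium each time. Vesicle mRNA can peak around 8 hours and fall while cellular expression stays high, though myoblast timing may differ. Treat future preparations with Benzonase before purification, since leftover plasmid could also confound expression in recipient cells.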